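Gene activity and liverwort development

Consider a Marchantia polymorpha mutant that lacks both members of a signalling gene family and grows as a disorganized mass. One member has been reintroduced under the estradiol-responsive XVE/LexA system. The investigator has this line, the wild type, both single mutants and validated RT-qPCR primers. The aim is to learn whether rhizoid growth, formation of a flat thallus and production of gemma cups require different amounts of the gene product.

The spacing of doses matters most. In moss, rescue can run its whole course below 1 nM β-estradiol, with twofold steps separating developmental states. A tenfold series can therefore make distinct requirements look identical. The evidence for this range is narrow and may not transfer to liverworts, so treat the first run as a calibration.

1. Prepare plates at 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, and at 1 µM, with equal solvent throughout. Some lines need the highest dose for maximal induction, so neither a plateau nor a failed rescue should be declared without it.

2. Start with uniform tissue pieces, preculturing on estradiol if necessary to obtain usable material. Verify that tissue moved to solvent alone returns to the null phenotype and that wild type is unaffected across the series.

3. Score each process at a fixed age, allowing enough time for it to appear in wild type. Keep doses unchanged at transfers. Include liquid cultures where practical, since culture conditions can shift a threshold.

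4. Refine the series. If 1 µM gives more expression or rescue than 5 nM, titrate between 1 nM and 1 µM. Use twofold steps around any transition outside the closely sampled range.

5. Measure transcripts on a scale comparable between genes. The fraction restored equals transgene abundance divided by the summed wild-type abundance of both family members. Expression can exceed that of one native gene yet level off below the total. It can also overshoot many times over and disrupt development, so check it before raising the dose for poorly growing plants.

6. Order the processes by the lowest dose at which each returns. Do not convert low doses into percentages of normal activity, because transcripts may be near the detection limit and need not follow dose linearly.

7. Compare intermediate plants with the single mutants. Processes needing the most inducer should generally be the first to suffer when a gene is lost, although similar phenotypes need not have matching transcript levels.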